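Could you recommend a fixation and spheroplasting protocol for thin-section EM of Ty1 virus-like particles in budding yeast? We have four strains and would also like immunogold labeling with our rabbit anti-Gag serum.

I would fix before spheroplasting and split each strain, since osmium and epoxy compromise labeling.

1. Grow to mid-log at 20 to 22°C.
2. Fix for an hour in phosphate-buffered 4% formaldehyde, including 2% glutaraldehyde for morphology or 0.2% for immunogold.
3. Wash, treat with 10 mM DTT, and digest with 0.25 mg/mL Zymolyase 100T in buffered 1.2 M sorbitol (30°C, about 30 minutes) until phase-dark.
4. For morphology, use 1% osmium, uranyl acetate and Spurr's resin. For immunogold, quench with 50 mM glycine, dehydrate and cure in LR White at 50°C.
5. Block sections on nickel grids with 1% BSA, apply serum (1:100 to 1:2,000), then 10 nm protein A gold.

Pilot with a GAL-Ty1 strain, since endogenous particles are scarce, and include preimmune serum. If labeling fails, try Tokuyasu cryosections.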